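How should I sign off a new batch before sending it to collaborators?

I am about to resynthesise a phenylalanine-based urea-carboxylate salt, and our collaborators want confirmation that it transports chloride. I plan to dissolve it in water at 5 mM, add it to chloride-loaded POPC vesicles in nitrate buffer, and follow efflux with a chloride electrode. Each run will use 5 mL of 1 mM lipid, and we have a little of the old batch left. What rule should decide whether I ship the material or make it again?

Settle the stock solvent before setting a rule, or you could reject a good batch. In this assay, salts of your type give modest efflux when added from DMSO, but are reported to give no significant transport from plain water. I would proceed as follows.

1. Confirm identity and purity as usual, then make 5 mM DMSO stocks of the old and new batches.
2. Start at 10 mol% relative to lipid. Your sample holds 5 µmol of lipid, so add 100 µL of stock. Run a blank with 100 µL of DMSO.
3. Record efflux at 270 seconds, lyse the vesicles with detergent to define 100% release, and subtract the blank.
4. If the signal is small, add more of the same stock and increase the blank volume to match. Expect to need over 15 mol% to release half the chloride by then, so do not demand that much release at the starting dose.
5. Test the solvent effect yourself, because labs disagree about it. Make 5 mM stocks of the old batch in plain water and in 95:5 water/ethanol, and inspect all stocks for undissolved solid. Run the three solvents in triplicate on one vesicle preparation, at a dose that works clearly from DMSO, subtracting each solvent's blank. Water/ethanol deserves a place because the phenylalanine salts are about as potent from it as from DMSO in a POPC pH-gradient assay.
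6. Adopt an aqueous stock only if it does at least as well as DMSO. Then compare the old and new material in triplicate, using the same solvent, dose and vesicles.

Any negative from an aqueous stock needs repeating from DMSO before it counts against the synthesis. If the new batch is pure and matches the old within your normal scatter, ship it, with the stock solvent and concentration written on the data sheet.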